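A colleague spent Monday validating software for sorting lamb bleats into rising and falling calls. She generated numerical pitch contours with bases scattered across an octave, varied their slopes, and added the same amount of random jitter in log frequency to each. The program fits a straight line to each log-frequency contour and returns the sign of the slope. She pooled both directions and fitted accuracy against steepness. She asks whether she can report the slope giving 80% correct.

Pooling up/down answers into one curve is standard, and its weakness appears when a listener supplies the answers. People tend to call high sounds "up" and low sounds "down", even when the base is randomized. Steep falls that reach high frequencies can then be mislabeled, and the pooled curve conceals it. Such listeners are better tested by having them pick the odd sweep among three sharing one range.

Here, however, the answer is the sign of a fitted slope. Moving a contour up an octave adds a constant to every log-frequency value, which changes the intercept and leaves the slope alone. The jitter is also the same at every height. Overall pitch has no route into the decision.

Her analysis should go ahead as it stands. She should fit proportion correct against log steepness with a 50% floor, weight by trial count, read off the 80% point, and bootstrap the contours for an interval. The report should state the contour length, sampling interval and jitter, because the threshold depends on them.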